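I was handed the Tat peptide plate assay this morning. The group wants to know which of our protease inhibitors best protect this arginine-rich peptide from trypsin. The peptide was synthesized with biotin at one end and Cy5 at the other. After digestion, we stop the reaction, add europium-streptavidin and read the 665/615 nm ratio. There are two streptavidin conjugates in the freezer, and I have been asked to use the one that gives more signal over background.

Tat with streptavidin makes me pause. When the readout is a basic peptide binding a separate RNA hairpin, streptavidin detection can produce strong signal that survives both competitor and deletion of the binding site. In that job I would select tags with mutants and competitors, and probably accept a dimmer FLAG format.

Here, though, biotin and Cy5 are on the same molecule. The peptide backbone holds them together, and cleavage separates them. There is no RNA partner and no peptide-RNA association whose specificity could be in doubt. Retagging or ordering binding mutants would answer nothing, so I will use the conjugate with the better signal over background, as requested.

I will titrate it against intact peptide, then choose a trypsin concentration and digestion time that keep cleavage in the linear range. Every plate will carry no-enzyme wells and uninhibited digestion wells at matched DMSO. Once those give a Z′ above 0.5, I will run the inhibitor dilutions and rank the compounds by the concentration that halves cleavage.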